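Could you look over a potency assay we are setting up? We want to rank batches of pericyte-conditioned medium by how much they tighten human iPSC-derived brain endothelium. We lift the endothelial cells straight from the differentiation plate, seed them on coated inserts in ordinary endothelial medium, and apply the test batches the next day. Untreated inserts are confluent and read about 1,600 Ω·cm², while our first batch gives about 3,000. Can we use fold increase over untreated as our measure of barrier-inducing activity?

First, put 10 µM Y-27632 in the seeding medium of every insert for 24 hours. This ROCK inhibitor is often saved for thawing, but freshly lifted cells also need help attaching and spreading. Without it, untreated inserts can lose about half their resistance, and pericyte-conditioned medium can restore that loss. Your fold increase could therefore be ranking batches by how well they repair plating stress. Confluence, normal junction staining and readings above 1,500 Ω·cm² do not exclude this.

Set up the assay as follows.

1. Lift the cells with Accutase for 15–20 minutes and make one suspension. Reserve a portion without inhibitor for validation, and supplement the rest.
2. Seed both portions at equal density on collagen IV/fibronectin-coated inserts.
3. After 24 hours, replace the medium above and below the filters with inhibitor-free medium.
4. At that change, give half of each group conditioned medium and half unconditioned medium. Make your batches in endothelial medium, since pericyte medium may not sustain the barrier.
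5. Read daily for seven days. Calculate TEER = (insert resistance − blank resistance) × filter area.
6. Use duplicate inserts from at least three independent differentiations. Report absolute peaks, along with curves normalized to each differentiation's unconditioned control peak, stating which control you used.

If a batch helps only the cells seeded without inhibitor, and brings them to about the level of the inhibitor-treated control, its activity is rescue. You can deliberately assay that, provided you label it accordingly. To claim further tightening, you need a gain over a control that is already high and stable.

The evidence for this behavior comes from a narrow range of cells, so complete the four-condition validation in your own line before ranking any batches.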